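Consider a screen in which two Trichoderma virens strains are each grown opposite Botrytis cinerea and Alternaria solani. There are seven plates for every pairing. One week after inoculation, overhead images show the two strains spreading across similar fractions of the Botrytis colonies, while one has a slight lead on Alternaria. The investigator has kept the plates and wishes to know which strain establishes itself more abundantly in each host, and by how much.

Abundance depends on depth and density as well as area. Trichoderma may pile up over one patch or enter beneath the host along the agar, and an overhead image measures neither. The shortfall varies with the host, and the evidence is too limited to supply a correction factor. Measure Trichoderma DNA in the entire host colony instead.

1. Keep the images as a secondary record. Cut a spare plate from each pairing vertically through the contact zone to see where invasion occurs. Fluorescent strains make this easier.
2. On every remaining plate, collect all mycelium inside the host's margin, including the overgrowth and the layer against the agar. Leave the Trichoderma outside that margin. This step matters most, because no calculation can restore growth that a plug or shallow scrape left behind.
3. Weigh, freeze and homogenize each harvest separately, and extract DNA from a weighed portion.
4. Run absolute qPCR with Trichoderma-specific primers. The target must have equal copy number in both strains, ideally one per genome. Confirm that DNA from each host alone gives no signal, and dilute extracts to test for inhibition.
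5. Fit Cq = a + b × log10(copies) to a tenfold series of a known standard. The efficiency, 10^(−1/b) − 1, should be about 90–110%.
6. Calculate copies per reaction as N = 10^((Cq − a)/b). Copies per colony equal N × dilution factor × (elution volume/template volume) × (harvest mass/extracted mass).
7. Compare log10 copies per colony within each host, with plates as replicates. A mean difference d represents a 10^d-fold change, so 0.3 is about twofold.

Report totals, since Trichoderma's percentage of the DNA also rises when the host declines. Note any sporulation, because spores and dead cells contribute copies. Extra DNA alone does not demonstrate parasitism or protection of plants.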